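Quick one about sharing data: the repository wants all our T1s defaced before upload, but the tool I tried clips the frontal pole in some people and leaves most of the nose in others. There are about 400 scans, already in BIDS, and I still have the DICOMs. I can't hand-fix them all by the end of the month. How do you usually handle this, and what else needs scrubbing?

I'd switch tools and automate the checking. Clipped brain in some scans and leftover noses in others usually means poor template registration.

1. Keep the originals untouched and pilot on 20 scans, including your failures. Try mideface, which ships with recent FreeSurfer and is designed to spare the brain. AFNI's @afni_refacer_run is a good alternative.

2. If failures persist, check orientation and excess neck. Reconvert with dcm2niix or crop with FSL's robustfov, then run all 400.

3. Make brain masks from the originals with SynthStrip and flag any scan where defacing changed voxels inside the mask.

4. Look through a 3D render of every head for remaining eyes, nose or mouth. That takes an hour or two. Send failures through the second tool.

5. Scrub JSON sidecars of names, IDs, dates, UIDs, serial numbers, institution details and free text, keeping acquisition parameters. Check NIfTI descrip and aux_file fields and header extensions too.

6. Remove or shift dates in scans.tsv and sessions.tsv, group ages over 89, and replace hospital-derived subject IDs. Deface any T2 or FLAIR images as well.

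7. Leave out DICOMs, sourcedata, logs and QC pictures showing original faces, then rerun the BIDS validator.

Confirm now that your consent covers this repository's access terms, since approval could take longer than processing. Upload from a fresh directory, as DataLad or git history can retain the original faces.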